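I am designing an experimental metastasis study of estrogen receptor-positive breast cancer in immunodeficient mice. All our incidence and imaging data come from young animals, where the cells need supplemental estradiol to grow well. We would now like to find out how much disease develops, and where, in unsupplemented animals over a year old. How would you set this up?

Build the study around the possibility that most or all of your older animals will develop metastases outside the brain, alongside brain disease. What you measured was the estradiol requirement of those cells in a young host. An aged host can support both kinds of growth without supplementation, and ovariectomy need not slow either, so borrowing your existing rates could leave you unprepared for very sick mice.

Begin with a pilot at the intended age, recording survival, incidence by site and tolerance of any planned drug. This matters because the evidence is narrow and mostly concerns FGFR1-amplified cells in NSG mice. A line that rarely colonizes the brain may still fail there.

Before injecting, agree on humane endpoints for whole-body burden with your veterinarian. Read head and body images separately for several months. Brain lesions will probably lag behind those of young supplemented animals, and systemic illness may end follow-up early.

For the main experiment, ovariectomize the young mice and give half of them estradiol. Leave all the old mice unsupplemented and ovariectomize half. You can then tell age effects from hormone effects.

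To size each group, divide the affected survivors you need by the product of survival and incidence among survivors. Expect age alone to take roughly a third, and sometimes half. With provisional values of 0.65 and 0.8, a target of ten gives 10/0.52, rounded up to 20. Use 25 for a 90% chance of reaching it.

Accept only signals that climb over time and exceed a tumor-free control. Back them up with blinded parenchymal lesion counts on spaced brain sections and ex vivo organ examination, since a body total cannot identify sites.

Run any knockdown at both ages, because a brain-restricted dependency in one host may be systemic in the other. Lastly, avoid claiming full estrogen independence. Non-ovarian sources remain, and the reason for extracranial growth with age is unsettled.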